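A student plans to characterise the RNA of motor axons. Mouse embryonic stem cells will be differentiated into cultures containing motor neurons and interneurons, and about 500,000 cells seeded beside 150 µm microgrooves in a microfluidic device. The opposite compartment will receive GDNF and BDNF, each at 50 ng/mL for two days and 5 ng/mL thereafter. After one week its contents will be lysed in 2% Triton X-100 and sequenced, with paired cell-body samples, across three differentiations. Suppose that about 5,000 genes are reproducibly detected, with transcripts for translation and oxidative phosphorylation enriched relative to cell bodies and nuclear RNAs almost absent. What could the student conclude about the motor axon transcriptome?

I first want to know whose axons reach the far side. Interneurons can grow 150 µm in a week and can respond to BDNF, so I expect some to cross. However, motor neurons grow long axons readily and are strongly recruited by GDNF, so they probably predominate. To create the reported pattern, interneurons would have to supply most of the RNA and differ fundamentally from motor axons. That seems unlikely, since transcripts for ribosomal proteins and respiration are characteristic of axons generally.

Next I ask whether the paired comparison cancels cell identity. It does not entirely, because the cell bodies represent the whole mixed culture while the axons come from a selected subset. If motor neurons were, for illustration, 40% of one sample and 80% of the other, a motor-specific transcript would look twofold enriched without any localisation. That matters for modest differences in individual genes, but hardly explains enrichment of housekeeping programmes shared by both cell types.

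I also wonder about the short grooves, which could admit some dendrites. Their contribution should be small beside a week of axonal outgrowth, and the near absence of nuclear RNAs argues against appreciable contamination by cell bodies.

I would conclude that these axons, probably mostly motor, contain a selective set of about 5,000 detectable genes' transcripts, relatively enriched for translation and oxidative phosphorylation. This is consistent with local protein synthesis, though it does not demonstrate it. Calling any particular transcript motor-specific would require confirmation in axons identified by a marker such as Hb9-GFP.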